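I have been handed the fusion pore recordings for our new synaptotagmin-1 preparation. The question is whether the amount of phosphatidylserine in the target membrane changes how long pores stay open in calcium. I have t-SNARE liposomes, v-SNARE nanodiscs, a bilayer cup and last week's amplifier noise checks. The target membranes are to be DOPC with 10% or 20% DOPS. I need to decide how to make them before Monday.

I should paint these membranes from decane as usual. Painting goes wrong when a required lipid, such as saturated DPPS, will not dissolve, so the membrane fails or may contain less of it than intended. That would call for drying an aqueous lipid suspension over the aperture and adding decane last. My mixtures contain only DOPC and DOPS, and both dissolve in decane. I will paint both compositions identically, confirm thinning by capacitance, fuse in the t-SNARE liposomes and wait for a quiet baseline before adding nanodiscs.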